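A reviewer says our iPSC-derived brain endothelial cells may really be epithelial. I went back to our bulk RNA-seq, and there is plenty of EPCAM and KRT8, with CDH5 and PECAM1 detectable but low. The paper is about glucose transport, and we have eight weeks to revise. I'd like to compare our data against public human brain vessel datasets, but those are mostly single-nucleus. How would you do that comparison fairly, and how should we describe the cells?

I'd compare pseudobulk profiles, and expect the reviewer to be largely right. Your markers fit the epithelial character reported for these cells by Lu and colleagues (PNAS, 2021).

Use a vessel-enriched dataset such as Yang and colleagues' (Nature, 2022), summing raw counts by donor and cell type. Add an epithelial reference, such as choroid plexus, and bulk RNA-seq from primary endothelium. That last control matters, because if it matches the endothelial nuclei and your cells don't, platform alone can't explain the gap.

Nuclear data favour long, intron-rich transcripts, so avoid comparing absolute expression. Use Spearman correlations on cell type markers and rank-based endothelial and epithelial scores. Skip batch correction across platforms, which could erase the difference you're testing.

I'd write "iPSC-derived brain microvascular endothelial-like cells" and state early that they express substantial epithelial and low endothelial markers. Present them as a barrier model for glucose transport, showing SLC2A1 alongside SLC2A3 and the sodium-dependent transporters.

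Allow two weeks for the analysis, and order primary brain endothelial cells or hCMEC/D3 now. Use the remaining time to co-stain VE-cadherin and EpCAM, confirm GLUT1 dependence with BAY-876 and repeat your key result in those cells. Measure uptake there, since their monolayers are too leaky for clean flux measurements.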